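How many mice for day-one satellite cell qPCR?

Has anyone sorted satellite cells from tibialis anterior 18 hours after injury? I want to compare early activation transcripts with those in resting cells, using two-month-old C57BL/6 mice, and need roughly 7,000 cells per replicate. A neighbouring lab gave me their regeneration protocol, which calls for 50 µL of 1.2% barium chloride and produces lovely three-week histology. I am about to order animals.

Use 10 µL of the 1.2% solution, and provisionally allow four injured muscles per replicate. That comes from dividing 7,000 by a conservative 1,800 cells per muscle and rounding up.

The borrowed 50 µL dose would wipe out most of your target cells by 18 hours and put the rest behind schedule for division. Your neighbours never see this because the effect wears off well before three weeks. Even 10 µL sacrifices about half the population.

Under anaesthesia and analgesia, inject lengthwise with a microsyringe and 30-gauge needle, withdrawing over about ten seconds and pausing at the end. Try a few mice first, and divide injured by uninjured yield to see what remains. Pax7 sections should show around a third to a half surviving. Check several levels for missed patches, which would contribute resting-cell RNA, and fix your aim before adding volume.

The evidence is too thin to call 10 µL optimal, so base the final order on your trial yields. Report those counts with your qPCR, which describes only survivors.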